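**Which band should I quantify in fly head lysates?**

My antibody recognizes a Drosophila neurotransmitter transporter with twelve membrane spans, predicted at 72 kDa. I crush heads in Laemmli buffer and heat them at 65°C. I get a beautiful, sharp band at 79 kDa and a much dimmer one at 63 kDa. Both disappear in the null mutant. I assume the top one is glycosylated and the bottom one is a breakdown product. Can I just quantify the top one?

Make an unheated, mild-detergent preparation and compare it with your current lysate before choosing. Even 65°C in SDS can push most of a transporter into one tidy aggregate band, sometimes only about 25% above the monomer. Your "breakdown product" could be the intact glycosylated protein, since these proteins bind SDS oddly and often run fast. The null only shows that both bands depend on your gene.

Split a batch of heads and treat one portion your usual way. Homogenize and freeze-thaw the other with protease inhibitors, then spin down membranes at 100,000 g for 30 minutes at 4°C. Rotate them overnight at 4°C in buffered saline, inhibitors and 1% dodecyl maltoside. Spin once more, add reducing SDS sample buffer to the supernatant, and leave it on the bench overnight.

Now look for a trade between adjacent lanes. More 79 and less 63 in the heated sample points to aggregation. You can back that up by checking whether 79 grows in mild extract kept at 37°C for up to 2.5 hours. If 79 is equally strong in both preparations, it may really be modified. Until then, call both assignments putative.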